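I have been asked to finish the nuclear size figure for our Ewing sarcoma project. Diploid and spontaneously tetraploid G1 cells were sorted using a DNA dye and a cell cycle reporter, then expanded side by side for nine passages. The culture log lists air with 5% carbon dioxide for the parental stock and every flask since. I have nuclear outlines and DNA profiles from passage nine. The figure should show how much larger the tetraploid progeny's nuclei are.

Can the diploid siblings be my baseline? I would doubt it if they had been sorted after severe hypoxia, since such cells can acquire large nuclei several passages later and mask the difference. These cultures have lived in ordinary oxygen throughout, so my diploids already are an unexposed, passage-matched reference. I will go ahead with the usual comparison. After a routine look at the DNA profiles, I will compute log2(area / diploid median) for each nucleus, plot both fractions on shared bins, and report the tetraploid median divided by the diploid median.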